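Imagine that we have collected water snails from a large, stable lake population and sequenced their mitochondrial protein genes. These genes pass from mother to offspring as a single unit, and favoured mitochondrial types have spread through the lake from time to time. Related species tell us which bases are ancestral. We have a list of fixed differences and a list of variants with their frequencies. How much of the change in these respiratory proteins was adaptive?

You might trust only variants at 15–75%. But a winning mitochondrion brings its small defects along, and the nearly fixed variants expose them. Discard those, and you risk calling defects adaptations.

So diagnose first. Take R, replacement polymorphisms divided by one plus silent polymorphisms. Is it clearly higher below 15% than in the middle? With sweeps, that suggests hitchhiking, so compute R from everything unfixed at 15% or above. Multiply by silent substitutions, and subtract that from replacement substitutions. If competing beneficial lineages dominate instead, keep the middle window. If background selection dominates, either may undercount badly.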